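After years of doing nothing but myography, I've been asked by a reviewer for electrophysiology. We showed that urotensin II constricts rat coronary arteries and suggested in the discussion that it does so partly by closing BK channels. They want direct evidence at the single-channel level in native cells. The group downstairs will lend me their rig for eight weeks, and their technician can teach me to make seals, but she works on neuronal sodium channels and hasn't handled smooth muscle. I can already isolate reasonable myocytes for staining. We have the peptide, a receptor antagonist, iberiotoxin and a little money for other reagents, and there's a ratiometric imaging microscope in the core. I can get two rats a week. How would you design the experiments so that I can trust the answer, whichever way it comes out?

Use cell-attached patches with bath-applied peptide, which preserves intracellular signalling. Test it both alone and with calcium held high, because urotensin II raises calcium, which opens BK and can hide inhibition. Removing calcium could disable the signalling.

- Spend three weeks learning on fresh, relaxed myocytes, with 140 mM potassium in bath and pipette to control voltage. Identify BK by conductance (roughly 200 to 250 pS), voltage dependence and absence with 100 nM iberiotoxin in the pipette.
- Meanwhile, confirm with fura-2 in normal saline that the cells respond to urotensin II, since digestion can damage receptors. Check that 1 µM ionomycin in your recording bath, with 1.8 mM calcium, gives a plateau that the peptide can't raise.
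- Then interleave vehicle, peptide (your near-maximal constricting concentration) and peptide plus antagonist on that plateau, and peptide without ionomycin, across six to eight rats. Record five minutes before and after, around +40 mV (pipette at −40) or lower if openings are too crowded, and analyse activity (NPo) blind, by animal.

A fall only in ionomycin shows that the peptide can inhibit BK, but not how much it normally does. If activity falls in neither condition despite intact calcium responses, report the confidence interval and soften your discussion. Back up either result by testing whether iberiotoxin blunts the constriction at matched tone.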